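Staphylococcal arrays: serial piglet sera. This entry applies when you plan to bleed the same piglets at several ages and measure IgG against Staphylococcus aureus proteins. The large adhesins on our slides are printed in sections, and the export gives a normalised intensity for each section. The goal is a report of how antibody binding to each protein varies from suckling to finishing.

Sections of one protein need not follow the same time course. In human infants, one region of pneumococcal ZmpB stays bright while responses to the rest mature. This isn't established for staphylococci or pigs, so check each dataset.

1. Plot every section's normalised log signal against age before scoring. A constantly bright section hides the others from the maximum and can leave the mean nearly flat.
2. If there are many proteins, calculate Pearson correlations over time for each section pair within each piglet, then average per protein. View bright proteins that correlate no better than near-background ones first. This only guides attention and is not a validated test.
3. If one number is required, average all sections' log signals, keeping the same set at every age. Retain the brightest, because it carries the strongest response, but expect diluted changes.
4. Report trends from the plots. Use either score for parallel sections, and show a lone responder individually. When the brightest is flat and others change, report them separately so that both behaviours remain visible.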